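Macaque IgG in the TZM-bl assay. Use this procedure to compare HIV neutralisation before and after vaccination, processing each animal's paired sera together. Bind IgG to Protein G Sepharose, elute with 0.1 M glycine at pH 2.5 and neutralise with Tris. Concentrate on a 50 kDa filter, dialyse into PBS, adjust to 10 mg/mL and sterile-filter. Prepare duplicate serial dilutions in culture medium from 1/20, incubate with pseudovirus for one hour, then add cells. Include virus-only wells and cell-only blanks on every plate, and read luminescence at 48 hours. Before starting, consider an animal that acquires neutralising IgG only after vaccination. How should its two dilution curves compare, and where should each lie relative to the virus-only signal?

Luminescence reports infection, so neutralising antibody lowers the signal. Subtract the cell-only blank and express each well as a percentage of the similarly corrected virus-only signal. The first dilution contains 500 µg/mL IgG, before any further dilution by virus and cells.

Could something introduced during purification also lower the signal? The acid is neutralised, and glycine and Tris pass through the concentrator and are removed further by dialysis. The sample entering the assay is essentially IgG in PBS, diluted at least twentyfold in buffered medium. Any leached Protein G will be a trace relative to the IgG and is not expected to block infection at that level. Both sera also go through the same steps together and are adjusted to the same concentration, so process residues would not selectively suppress the post-vaccination wells. Purification therefore gives no reason to expect a different result.

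The pre-vaccination curve should be approximately flat at 100% of the virus-only signal, within ordinary well-to-well scatter. The post-vaccination curve should lie below it at the highest IgG concentrations, approaching the cell-only blank if neutralisation is strong, and rise sigmoidally with dilution until it rejoins the virus-only level. The concentration at which it crosses 50%, if it falls that far, is the IC50, and the gap between the two curves reflects the neutralising IgG acquired after vaccination.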